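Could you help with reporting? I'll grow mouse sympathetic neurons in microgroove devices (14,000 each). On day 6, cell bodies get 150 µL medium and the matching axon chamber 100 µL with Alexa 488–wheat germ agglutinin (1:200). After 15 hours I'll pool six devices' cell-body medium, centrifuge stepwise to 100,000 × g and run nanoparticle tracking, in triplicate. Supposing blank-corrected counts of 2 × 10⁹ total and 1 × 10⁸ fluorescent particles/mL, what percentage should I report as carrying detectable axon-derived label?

Let's start with what the instrument sees. Scatter counts particles above a size threshold, while fluorescence counts those carrying enough Alexa 488 to track. If axons transported nothing, could we still get fluorescent particles?

We could if lectin leaked through the grooves and coated vesicles on the other side. However, our extra 50 µL on the cell-body side drives flow towards the axons. For typical grooves, rough estimates put that flow at several micrometres per second or more, against an effective diffusion speed of about 0.2. Only microlitres should cross overnight, so the head persists. With properly sealed devices, we would expect almost no signal from leakage.

Could we be missing label? Dim particles can bleach or fall below threshold, but your word "detectable" covers that. Transported lectin might also bind vesicles after release, but it would still be axon-derived label.

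So we divide 1 × 10⁸ by 2 × 10⁹ and report 5%, provided both concentrations refer to the same suspension and dilution. We can write that "5% of particles detected in the 100,000 × g pellet carried detectable axon-derived label", giving the spread across preparations. That describes recovered particles, without implying that the vesicles themselves formed in axons.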